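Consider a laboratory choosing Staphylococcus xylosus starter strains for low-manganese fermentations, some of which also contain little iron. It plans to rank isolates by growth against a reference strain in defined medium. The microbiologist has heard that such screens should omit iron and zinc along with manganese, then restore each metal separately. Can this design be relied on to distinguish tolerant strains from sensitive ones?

With iron present, a sensitive strain can pass: 1 µM abolishes the growth defect of S. aureus ΔrsaC. Omitting all three metals exposes that defect, although its success with S. xylosus needs checking, and poor growth alone does not implicate manganese. Compare isolates with the reference in depleted base, with each metal singly at 1 µM, and in the ordinary manganese dropout. Flag deficits that manganese corrects, even when iron does too, and confirm specificity independently, perhaps with a starvation reporter. For these fermentations, choose starters that perform well both with and without iron.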